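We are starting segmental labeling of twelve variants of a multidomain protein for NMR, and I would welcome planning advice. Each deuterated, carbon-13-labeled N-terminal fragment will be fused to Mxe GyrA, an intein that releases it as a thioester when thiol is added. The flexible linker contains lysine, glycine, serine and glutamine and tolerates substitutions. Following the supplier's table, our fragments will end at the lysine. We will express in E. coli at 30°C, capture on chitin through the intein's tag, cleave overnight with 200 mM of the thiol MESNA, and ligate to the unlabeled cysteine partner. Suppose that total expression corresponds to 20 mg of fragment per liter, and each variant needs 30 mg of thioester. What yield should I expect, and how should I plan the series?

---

The simple arithmetic gives 1.5 liters per variant, but it assumes that the expressed fragment is still attached to its intein at harvest. Total expression does not tell you that.

The intein forms the thioester by itself, and MESNA merely intercepts it. Inside the cell, water or cellular thiols can get there first, releasing an untagged fragment that runs through the chitin column. From my general knowledge of GyrA, this depends strongly on the preceding residue and on temperature. The supplier's table favors lysine, but it describes another protein, presumably grown in ordinary medium. Your slow deuterated cultures may hold the precursor at 30°C for much longer, and a junction that cleaves readily with thiol may also cleave readily in cells. I consider substantial loss a real risk, and all twelve variants would share it.

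Incomplete cleavage on the column worries me less, since 200 mM MESNA overnight is a strong treatment. The released thioester could also hydrolyze or cyclize onto the terminal lysine's side chain, although near-neutral pH should limit both. Neither is as likely to ruin a preparation as hours of cleavage before harvest.

For scale, 80% cleavage and 80% recovery would give about 13 mg per liter from fully intact precursor. If only a quarter survives expression, you would get about 3 mg. Those illustrative figures mean anywhere from 2.5 to 10 liters of deuterated medium per variant, and I cannot confidently place you within that range.

Your tolerant linker offers a cheap remedy, because a less reactive junction may survive expression and still yield to that much thiol, though results on this differ between labs. I would avoid valine, isoleucine and proline, which ligate slowly.

Before cloning the series, express one variant ending in lysine, glycine, serine or glutamine in small cultures, using your actual deuterated medium and induction time. Compare precursor with free intein at harvest, and quantify recovered thioester, confirming it by mass. Then build all twelve with the best junction and size the cultures from that measured yield.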